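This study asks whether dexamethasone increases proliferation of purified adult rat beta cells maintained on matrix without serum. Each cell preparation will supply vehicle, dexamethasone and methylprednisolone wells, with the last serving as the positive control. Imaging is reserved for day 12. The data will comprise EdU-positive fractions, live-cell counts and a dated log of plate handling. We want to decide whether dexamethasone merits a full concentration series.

**Eligibility.** Before comparing groups, we will calculate culture age at first dose as the dosing date minus the seeding date. The primary analysis will require an age of three days or less. These cells can lose their glucocorticoid response by day 6 while remaining viable, so good survival will not qualify a late-treated plate.

**Culture and exposure.** Cells will be seeded on 804G matrix in Ham's F10 containing 10 mM glucose, 0.5% lipid-rich albumin, 2 mM glutamine and 50 µM IBMX. On day 1, we will count baseline live cells and begin vehicle, dexamethasone or 1 µM 6α-methylprednisolone. Medium and compounds will be renewed on days 4, 7 and 10. We will reach the imaging date by continuing exposure, since early methylprednisolone treatment sustains recruitment for about two weeks.

**Outcomes.** We will label with 10 µM EdU on days 9–12 and compare positive fractions with vehicle within each preparation. Whole parallel wells will be counted using Hoechst and propidium iodide. Treated live counts will be divided by vehicle counts and, separately, by baseline counts. We expect roughly 1.5-fold expansion in the positive control around this endpoint, but none by day 6. Labeling alone will not count as expansion, because DNA synthesis can rise without adding cells.

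**Deviations.** A negative plate first dosed late will be reported with its start day and classed as inconclusive because responsiveness may have been lost. Extra replicates or longer labeling cannot resolve it. We will instead repeat day 1 and delayed starts within the same preparations, with equal exposure and labeling durations and age-matched vehicles. A response confined to the early start will confirm a timing effect. Failure of both will prompt checks of dose, glucose and EdU detection.

**Limits.** The cutoff rests on limited methylprednisolone evidence, its mechanism is unknown, and starts on days 4 and 5 are untested. We apply it to dexamethasone as a precaution.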